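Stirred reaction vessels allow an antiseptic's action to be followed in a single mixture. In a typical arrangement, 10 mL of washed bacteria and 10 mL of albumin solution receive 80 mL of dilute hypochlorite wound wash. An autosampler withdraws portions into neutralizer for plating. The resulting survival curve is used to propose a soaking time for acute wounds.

Charge the vessel with cells suspended in peptone broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L salt), and use albumin at 3 g/L. The full 100 mL then holds 2 g/L peptone and 0.3 g/L albumin. Peptone imitates the degraded protein thought to drive exudate's chlorine demand. Without it, low albumin suggests too short a soak, while matching total protein with albumin and red cells can make a useful wash look ineffective. This lightly validated mixture models only diluted acute exudate, so verify the curve with pooled fluid where available.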